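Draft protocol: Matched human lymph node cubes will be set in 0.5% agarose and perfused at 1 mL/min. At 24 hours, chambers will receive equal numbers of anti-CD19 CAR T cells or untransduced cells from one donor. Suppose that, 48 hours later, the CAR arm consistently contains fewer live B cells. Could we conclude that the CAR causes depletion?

Comments: A reaction against foreign tissue comes to mind first, but both arms share the T cell donor. Counting lightly anchored cells under flow is another possible trap, since they may simply float off. That probably explains the lymphocyte losses from collagen sponges, where viability also suffers.

These cubes, though, are in soft agarose, which improves retention and keeps node viability near fresh values for three days. It also admits enough CAR T cells to deplete B cells, whatever its pore size implies. The ordinary interpretation stands.

1. Run the protocol as drafted, leaving the tissue embedded.
2. Compare live B cells within each matched pair.
3. Report a consistent reduction as CAR-dependent depletion in cultured node.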